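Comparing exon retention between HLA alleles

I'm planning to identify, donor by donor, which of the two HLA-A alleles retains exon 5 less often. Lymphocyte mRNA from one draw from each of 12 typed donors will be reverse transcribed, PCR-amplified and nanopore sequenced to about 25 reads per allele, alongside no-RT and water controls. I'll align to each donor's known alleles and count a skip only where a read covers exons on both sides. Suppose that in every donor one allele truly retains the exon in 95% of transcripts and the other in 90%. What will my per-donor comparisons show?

Let's imagine we finish with clean water and no-RT controls and good alignments, yet name the wrong allele in several donors. Those controls cannot see which molecules happened to be sampled, so we should count the informative reads.

With 25 reads per allele, we expect 1.25 skips from the allele with 95% retention and 2.5 from the allele with 90%. We are trying to detect a difference of about one read, when each read moves an estimate by four percentage points. The standard error of the difference is about 7.4 points, larger than the true five-point gap. The better-retaining allele will show no skips about 28% of the time, and even the other will show none about 7% of the time. Discarding reads that do not span the flanking exons makes this worse.

Could PCR be responsible instead? It may favour the shorter, skipped product, but both alleles lose the same small exon, so that bias should be largely shared. It would have to differ nearly twofold between alleles to erase the gap. Read sampling is much the likelier source of error, provided we start with plenty of cDNA molecules.

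Our comparisons will therefore look inconsistent even though the biology is identical in every donor. Binomial sampling gives roughly a 65% chance of the right order, 18% of a tie and 17% of a reversal. Across twelve donors, we should expect about eight right, two tied and two reversed, with probably none individually significant and no way to tell which are wrong. Pooling donors would not recover the individual answers.

We should aim for roughly 450–500 informative reads per allele per donor for about 80% power at the usual 5% threshold, and preferably 1,000 or more. That is modest for nanopore amplicons, and molecular barcodes would confirm that the reads represent independent transcripts.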